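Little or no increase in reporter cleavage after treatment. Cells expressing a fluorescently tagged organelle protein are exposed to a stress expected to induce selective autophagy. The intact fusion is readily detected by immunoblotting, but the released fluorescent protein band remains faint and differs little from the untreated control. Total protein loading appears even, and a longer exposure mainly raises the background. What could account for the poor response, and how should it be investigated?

Weak induction or an unsuitable sampling time is the likeliest explanation, since only a small fraction of an organelle may be degraded. The quickest test is a time course alongside a known inducer, such as starvation, with an autophagy-deficient control.

1. If only the known inducer works, adjust the treatment. Use fresh reagent and actively growing cells, test several doses, and sample at about 0, 4, 8 and 24 hours. Check viability, since excessive stress can suppress autophagy.
2. If untreated cells already show autophagy-dependent cleavage, basal turnover may mask the response. Avoid overgrown cultures and spent medium.
3. If the fragment is faint even in a known positive lysate, check detection. Use a 12% gel, retain the dye front, transfer to a 0.2 µm membrane and confirm that the antibody recognises the free protein.
4. If imaging shows that the reporter reaches the lysosome or vacuole but little fragment accumulates, processing may be impaired or the fragment degraded. Check acidification and protease activity under the treatment itself. In yeast, for example, DTT can inhibit vacuolar proteolysis, leaving delivered reporter intact. In mammalian cells, RFP or ligand-bound HaloTag survives better than GFP.
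5. If delivery is absent, check the fusion's localisation and try another marker, preferably at endogenous levels.

Quantify free protein as a fraction of total reporter signal using unsaturated exposures. If the controls work, a second marker agrees and imaging also shows little delivery, the stress probably induces little turnover of that organelle.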